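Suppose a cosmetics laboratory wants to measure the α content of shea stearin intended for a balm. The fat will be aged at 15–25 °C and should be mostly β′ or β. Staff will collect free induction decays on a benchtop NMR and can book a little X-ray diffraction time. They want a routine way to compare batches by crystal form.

The telling detail is that α is being sought against a large β/β′ background.

**Why does that matter?** In similar cocoa butter, the three-term fit with one fixed sinc labels roughly a fifth of the signal α without diffraction support. For shea, neither the error nor its remedy is established.

**What comes first?** Run that fit on diffraction-verified α-free controls spanning the intended temperatures and solids contents, plus an α-rich control. Keep it if they read near zero and mainly α, respectively. This detects false α without explaining it.

**What if it fails?** Try restricted distributions on those controls. Acquire about 100 µs of free induction decay and CPMG echoes covering the liquid. Fit only non-negative amplitudes, using 20 α functions, exp[−½(t/T)²] (T = 11–13 µs), and 40 β/β′ functions, exp[−½(Bt)²]·sin(At)/(At) (A = 0.145–0.190 µs⁻¹), both linearly spaced. Optimise B from 0.06 µs⁻¹ and fix it. Add 100 log-spaced exponentials each for β/β′ (17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). If the controls now pass, report class shares semi-quantitatively; otherwise, use diffraction.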